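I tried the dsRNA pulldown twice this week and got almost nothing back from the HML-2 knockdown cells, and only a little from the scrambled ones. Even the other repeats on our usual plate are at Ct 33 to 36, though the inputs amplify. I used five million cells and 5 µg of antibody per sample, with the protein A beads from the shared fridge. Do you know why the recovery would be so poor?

My best bet is poor capture, since scrambled and the other repeats are weak too.

1. The shared beads may be bad or mismatched. Try fresh protein A/G. J2 binds protein A well, but an IgM such as K2 won't.
2. There may be little dsRNA, especially in untreated cells. Use 10 to 20 million, keeping 5 µg of antibody.
3. You may be losing RNA during washing or extraction. Use 150 mM salt, RNase inhibitor and TRIzol directly on the beads, with glycogen.

First, spike scrambled lysate with a known long dsRNA and compare old and fresh beads, saving the flow-through. Unbound spike means failed capture, missing spike means degradation or loss, and good recovery means scarce endogenous dsRNA. If so, try J2 staining with an RNase III control.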